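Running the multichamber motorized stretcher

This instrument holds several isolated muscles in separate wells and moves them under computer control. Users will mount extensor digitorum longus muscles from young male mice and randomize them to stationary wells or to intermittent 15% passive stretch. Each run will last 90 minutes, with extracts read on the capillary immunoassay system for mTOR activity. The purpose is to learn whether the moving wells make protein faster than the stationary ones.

1. Fill every well with high-glucose DMEM. Stretch elevates both mTOR signaling and protein synthesis in this medium. In Krebs-Henseleit buffer, even fortified with 25 mM glucose and 1× MEM amino acids, only the signaling increase is detectable. Why this happens has not been worked out.
2. Set the wells to 37 °C and supply 95% O₂ with 5% CO₂, to keep the tissue oxygenated and the pH stable.
3. Drain and refill all wells at 30 and 60 minutes, so that moving and stationary muscles have equally fresh medium.
4. Include identical amounts of ³H-phenylalanine in the last refill. Its incorporation into protein measures synthesis directly.
5. Take immunoassay samples from muscles in DMEM, but never use them to approve a bath solution. Phosphorylation of p70S6K Thr389 rises in both media, and a more precise detector does not make it a measure of synthesis.
6. Check your own instrument with the tracer, since the medium effect was established on one setup. Accept the stretcher for synthesis work once moving wells reproducibly show more incorporation than stationary wells.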